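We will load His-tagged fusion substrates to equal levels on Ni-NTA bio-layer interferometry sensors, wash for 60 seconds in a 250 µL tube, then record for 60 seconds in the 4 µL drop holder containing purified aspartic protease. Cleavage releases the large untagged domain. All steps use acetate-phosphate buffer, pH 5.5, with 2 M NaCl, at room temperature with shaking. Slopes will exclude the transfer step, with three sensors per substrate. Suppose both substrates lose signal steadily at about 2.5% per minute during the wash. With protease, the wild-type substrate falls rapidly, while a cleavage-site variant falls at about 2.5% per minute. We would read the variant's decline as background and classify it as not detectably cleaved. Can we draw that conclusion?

The wild-type's rapid fall suggests that the protease works in this buffer, and equal loading makes the two substrates comparable. Excluding the transfer removes the step artefact, while constant salt avoids a large refractive index change.

The wash decline also has a ready explanation. At pH 5.5, histidines are partly protonated, weakening their hold on nickel, so intact substrate leaks off. Your reading assumes that this leak continues at the same rate in the drop.

However, the vessel affects the signal as well as holding the liquid. Net loss from Ni-NTA depends on whether a released tag escapes or rebinds to nearby nickel. A shaken 250 µL tube can sweep released protein away, whereas a 4 µL drop has about one-sixtieth of the volume and mixes differently. Only a little protein is released in a minute, so bulk accumulation may be modest, but poorer clearance at the sensor surface could still increase rebinding and flatten the background. Evaporation from the drop could add drift of its own.

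That matters because the variant's entire signal is the size of the assumed background. If buffer alone gives 2.5% per minute in the drop, there is no detectable cleavage. If it gives nearly zero, the same trace represents protease-dependent loss, consistent with slow cleavage. The cleaved domain has no tag, so rebinding would not hide its departure. Three sensors improve precision but cannot separate these possibilities, since all three change vessel and meet protease at the same moment.

You therefore cannot draw that conclusion yet. Run equally loaded variant sensors through the same wash and into a 4 µL drop of matched buffer without protease, using identical timing and shaking. Call the variant not detectably cleaved only if its slope with protease is indistinguishable from that one.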